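Counting bacteria in the liquid around a light-activated coating is meant to measure disinfection. The uncoated plastic control, however, can remove many cells itself, probably because they stick to it. Coated plastic removes few in the dark, so subtracting that control shortchanges the coating.

My other reading concerned a kinase inhibitor, IPA-3, and its supposedly inactive partner. In certain leukaemia lines the partner kills more cells than the inhibitor does, and nobody knows why. The mechanisms need not be related, but each yardstick produces the very outcome being measured.

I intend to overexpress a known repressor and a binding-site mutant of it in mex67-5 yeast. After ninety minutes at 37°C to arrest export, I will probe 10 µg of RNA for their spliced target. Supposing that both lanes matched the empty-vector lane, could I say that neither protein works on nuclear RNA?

Not yet. My yardstick is arrested cells, and arrest may itself remove the target. Three equally faint bands would make even the intact repressor look dead. Swapping controls, as I could with the inhibitor, would not help, because my question requires the block in every lane.

I need to protect the RNA, since the nuclear exosome can degrade it when export stops. Published experience is uneven, so I will check that mex67-5 rrp6Δ, lacking an exosome nuclease, retains more than mex67-5. If so, I will pilot harvests around an hour, seeking ample spliced control RNA after old mRNA has cleared. The intact repressor should lower that signal before I judge the mutant.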